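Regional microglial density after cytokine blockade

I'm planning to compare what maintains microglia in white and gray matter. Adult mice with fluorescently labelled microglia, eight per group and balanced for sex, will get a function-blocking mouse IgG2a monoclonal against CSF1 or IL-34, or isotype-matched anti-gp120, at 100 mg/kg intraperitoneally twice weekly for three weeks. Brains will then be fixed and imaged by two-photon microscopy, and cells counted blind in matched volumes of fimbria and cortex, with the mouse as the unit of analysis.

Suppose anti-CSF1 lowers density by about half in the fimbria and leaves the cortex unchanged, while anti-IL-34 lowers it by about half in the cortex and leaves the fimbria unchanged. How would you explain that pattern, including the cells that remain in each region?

Antibody blockade normally relies on easy access from blood, so let's ask whether the brain gets enough. This dosing should give roughly 10 μM in plasma. At about 0.1% penetration, we get around 10 nM, sustained for weeks and probably well above ligand concentrations. Neutralization could still be incomplete locally, but access alone can't readily explain the pattern, because each region responds to one antibody and both should distribute similarly.

Next we ask where the ligands come from. Both activate CSF1R, which microglia need for survival. Cortical neurons supply abundant IL-34, whereas the fimbria has few neuronal cell bodies and relies more on glial CSF1. Blocking the dominant ligand lowers survival signalling, while blocking the minor one leaves enough.

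So we read this as a real regional difference, with fimbrial microglia depending mainly on CSF1 and cortical microglia on IL-34. The survivors most likely persist on the other ligand plus whatever escapes neutralization, which together support a smaller population. We shouldn't infer that half belong to an independent subtype. Giving both antibodies should deepen depletion if the other ligand sustains them, a dose series would test for incomplete blockade, and a brain-penetrant CSF1R inhibitor would test whether they still need the receptor.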